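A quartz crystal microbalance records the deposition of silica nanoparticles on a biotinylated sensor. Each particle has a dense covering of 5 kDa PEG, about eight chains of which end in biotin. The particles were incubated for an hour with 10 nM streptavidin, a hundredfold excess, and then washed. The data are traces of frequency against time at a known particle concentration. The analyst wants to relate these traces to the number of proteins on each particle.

Begin with one biotin. With protein in excess at concentration C and negligible dissociation, its probability f of being occupied obeys df/dt = kC(1 − f). Integration gives

f = 1 − exp(−kCt).

The protein-to-particle ratio does not appear. Assuming full loading therefore amounts to assuming that kCt is large, as it would be with the solution constant of 10⁷ M⁻¹s⁻¹. However, a small end group among dense chains of the same nominal length is usually covered, and k can fall to about 10²–10³ M⁻¹s⁻¹. Here f would be a few percent at best.

If saturated particles average N proteins, the actual mean is m = Nf. Sparse, independent sites give Poisson counts, so

P(empty) = exp(−m).

With N at most eight, expect three quarters or more to be empty.

Now suppose that each protein contributes equally to capture. The initial frequency slope has magnitude S = anm, where n is particle concentration and a combines capture efficiency and sensor response. Dividing by a saturated reference with the same n and a gives

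m = N × S/Sref.

The procedure follows from these equations.

1. Raise k first, by surrounding the 5 kDa tethers with 3 kDa PEG. If that is impossible, raise C to micromolar levels.
2. Feed particles slowly into stirred protein to limit bridging, using a tenfold concentration series.
3. Include a reference with protruding biotins, and confirm that more protein no longer increases its slope.
4. Wash, match n, and subtract the slope on a blocked sensor.
5. Verify that deposition is well below the transport limit, where S would stop reflecting m. Dependence on flow rate is a warning.
6. Calculate m and exp(−m), then extend the incubation to separate slow sites from permanently inaccessible ones.

The range for k is inferred from one kind of gold particle, so silica needs its own titration. Linear capture and equal sensor response across coatings remain assumptions, making m an estimate.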